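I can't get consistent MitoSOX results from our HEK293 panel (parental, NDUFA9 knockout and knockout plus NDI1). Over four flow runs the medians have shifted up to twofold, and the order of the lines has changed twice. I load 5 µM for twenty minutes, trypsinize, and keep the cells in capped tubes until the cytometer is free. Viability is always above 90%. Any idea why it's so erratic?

My best bet is the wait in capped tubes. Settled cells use up their local oxygen and then reoxygenate when you mix them, while the dye keeps oxidizing. Parental and NDI1 cells respire faster than the knockout, so a variable delay could reorder the lines.

Two other things could contribute:

- At 5 µM, MitoSOX can impair respiration and spill into the nucleus. Try 0.5 to 1 µM and check localization under the microscope.
- Uptake depends on membrane potential and dye per cell. Match confluence and cell numbers, and run about 20 nM TMRM in separate tubes.

Next time, trypsinize first and stain only once the cytometer is yours. Load about 500,000 cells per ml for twenty minutes at 37°C in shallow, vented tubes, protected from light. Wash and read after a fixed five to ten minutes, staggering the starts and rotating the order. Include unstained and antimycin A controls, check the settings with beads, and normalize to that day's parental cells.

To test the wait, split each stained line and read it immediately, after 45 minutes capped, and after 45 minutes open with gentle shaking. A capped versus open difference implicates oxygen, while equal drift implicates time. Check the direction in each line, because low oxygen can lower matrix ROS yet raise it in cells with NDI1, which faces the matrix and probably leaks electrons there when it stalls. That may not hold in HEK293. If the ranking still wanders with fixed timing, switch to ratiometric, matrix-targeted HyPer7, which reports peroxide.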